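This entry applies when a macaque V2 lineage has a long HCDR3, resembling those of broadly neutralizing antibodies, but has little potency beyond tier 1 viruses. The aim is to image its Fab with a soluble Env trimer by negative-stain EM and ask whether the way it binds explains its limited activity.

1. Look up whether N156 glycan loss improves neutralization, since that strengthens the case for step 2.
2. Include stabilized CH505.N156Q SOSIP. Some V2 Fabs found only on protomers with another Env bind this trimer intact, so "it destroys trimers" may be a premature explanation.
3. Test PGT145 binding before purifying with it, because some N156 mutants bind poorly.
4. Confirm intact trimers by EM before adding Fab, as some mutants form more non-native particles.
5. If your first Env gives only bound protomers, pursue the structure on CH505.N156Q.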